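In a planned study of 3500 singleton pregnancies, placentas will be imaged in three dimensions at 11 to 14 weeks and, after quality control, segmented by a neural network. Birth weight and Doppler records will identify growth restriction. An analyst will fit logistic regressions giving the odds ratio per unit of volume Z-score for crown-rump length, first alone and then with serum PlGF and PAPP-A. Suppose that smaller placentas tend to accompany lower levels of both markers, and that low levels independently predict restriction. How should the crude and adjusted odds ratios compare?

Let's draw arrows from volume and both markers to growth restriction, and link the three predictors. A small placenta then carries its own information plus some borrowed from low PlGF and PAPP-A. The crude model credits volume with both.

Now suppose we got the comparison wrong despite clean quality control. What could we have missed? Perfect segmentations cannot tell us whether the model has the right shape, and risk might climb only among the smallest placentas. A single slope would then misstate individual risks, but both models would average over much the same curve. To reverse our comparison, volume would need a very different relationship with the markers in that tail, and nothing here suggests one. We can check with a spline.

We should also remember that adding strong predictors can push a logistic odds ratio away from 1 even without confounding. With an uncommon outcome and moderately predictive markers, that push should be smaller than the shared information we remove.

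So we expect a crude odds ratio below 1 per unit increase in Z-score, and an adjusted one closer to 1, probably still below it. As a rough illustration, 0.5 might become 0.6 or 0.7, depending on how strongly volume and the markers overlap.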